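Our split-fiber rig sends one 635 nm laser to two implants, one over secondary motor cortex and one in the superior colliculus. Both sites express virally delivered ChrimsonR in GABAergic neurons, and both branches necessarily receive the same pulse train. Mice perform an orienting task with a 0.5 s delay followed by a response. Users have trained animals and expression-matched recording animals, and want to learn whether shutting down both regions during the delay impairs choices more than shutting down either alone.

1. Calibrate each site separately with an optrode in awake mice. Begin at 10 Hz in cortex and 20 Hz in colliculus, using 2 ms pulses at 2 mW per cable tip. These figures come from limited work and need local confirmation.
2. Deliver 0.5 s trains at 5, 10, 20 and 40 Hz, about 20 times each, recording 4 s beforehand and several seconds afterward. Recovery must be measured because it can take much longer than channel and synaptic time constants imply.
3. Compute 1 − (firing during light / baseline firing) for suppressed units. Find each site's lowest rate that brings this near one with recovery that is brief relative to the response period.
4. Set the shared laser to the lower of the two rates. The faster one could leave cortex inhibited during the response, creating a deficit you would wrongly assign to the delay. Do not count on a ramp to prevent this.
5. Report the site that needed more as partly silenced, and run single-site comparisons at identical settings so that suppression is comparable.
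6. Include intertrial illumination as a control. Choices should be unaffected, although this cannot exclude spillover between adjacent epochs.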